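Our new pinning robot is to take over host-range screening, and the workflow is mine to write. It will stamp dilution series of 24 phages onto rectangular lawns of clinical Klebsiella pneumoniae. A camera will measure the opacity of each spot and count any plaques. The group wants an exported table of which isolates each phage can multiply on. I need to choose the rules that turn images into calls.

The camera still sees only a lawn. Among clinical K. pneumoniae, some isolates with an opaque zone and no plaques increase the phage titre in broth. Most do not, so I cannot safely assign the whole class either way by adjusting an opacity threshold. My software needs to export these pairs for a liquid test.

1. I will infect exponential-phase cells in LB at 0.1 phage per cell and measure the starting titre.
2. I will add three controls: phage in sterile LB, phage with its propagation strain, and uninfected isolate.
3. After 24 hours at 37 °C and 110 rpm, I will remove the cells and titrate on the propagation strain.
4. I will look for an increase in independent repeats that exceeds titration error and any cell-free drift. It may be under tenfold.

A failed positive control means a rerun, and plaques from the uninfected isolate mean identifying the progeny first. Even a clean rise leaves open whether the bulk stock, a variant or a prophage grew. The export will therefore list "amplifies in broth" apart from plaque-based calls, and omit pairs with no detectable rise from the host range.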